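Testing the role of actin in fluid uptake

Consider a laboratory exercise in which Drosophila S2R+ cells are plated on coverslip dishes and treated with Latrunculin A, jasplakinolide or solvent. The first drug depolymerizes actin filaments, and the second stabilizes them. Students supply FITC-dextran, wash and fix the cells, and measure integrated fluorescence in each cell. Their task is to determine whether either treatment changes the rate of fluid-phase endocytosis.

Measure entry with a one-minute pulse, and measure efflux separately before accepting any negative result. These cells discharge roughly 40% of stored dextran in five minutes. Latrunculin A more than halves entry but also restrains discharge, so treated cells catch up during a conventional incubation. Jasplakinolide can instead spare early uptake and lower later accumulation. These patterns rest on few experiments and should be confirmed in the culture at hand.

Apply dextran at 1–2 mg/mL to individually timed dishes for 1, 3, 5 or 10 minutes, ending each pulse at minute 30 of drug treatment. For efflux, load untreated cells for two hours, wash, and chase in drug or solvent, sampling frequently over five minutes. After fixation, 30 mM ammonium chloride reverses acid quenching of FITC.

The initial fractional loss per minute, k, sets the longest acceptable entry pulse at 0.2/k. Because long loading may underestimate k, early control uptake must also be approximately linear.

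Plot each treatment relative to solvent against pulse duration. A deficit that fades, combined with delayed efflux, identifies inhibition in both directions.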